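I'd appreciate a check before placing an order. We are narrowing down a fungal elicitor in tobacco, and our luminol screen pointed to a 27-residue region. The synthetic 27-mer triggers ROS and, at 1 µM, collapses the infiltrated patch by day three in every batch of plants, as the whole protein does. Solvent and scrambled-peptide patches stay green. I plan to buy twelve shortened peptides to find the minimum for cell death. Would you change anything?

Go ahead with the order. Peptide mapping becomes misleading when a free core triggers ROS but fails to kill, because the same segment may still cause death when attached to a carrier protein. That situation calls for purified fusions. Your free 27-mer already kills reliably, with clean controls, so synthetic peptides are suitable for this job.

Divide the twelve between truncations from the N terminus and truncations from the C terminus, removing two residues at a time. Ask the supplier to confirm purity and mass. Infiltrate each at 1 µM, with the parent 27-mer and a negative control on the same leaf, and score from day two to day five in three independent experiments.

Where activity disappears, refine the boundary one residue at a time. Then test a peptide trimmed at both ends, because deletions tolerated separately may not be tolerated together. You can measure ROS with the same stocks, although its boundaries may differ slightly. Report your answer as the shortest free peptide that causes visible death in tobacco at 1 µM.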